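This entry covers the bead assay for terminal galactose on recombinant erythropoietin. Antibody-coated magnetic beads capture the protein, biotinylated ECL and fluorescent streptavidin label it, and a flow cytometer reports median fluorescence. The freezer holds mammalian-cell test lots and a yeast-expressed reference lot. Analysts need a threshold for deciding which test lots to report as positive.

Yeast glycoproteins showing only high-mannose N-glycans can bind ECL, GSL-1 and EEL, sometimes giving more ECL or GSL-1 signal than galactosylated protein does.

1. Compare the yeast lot with buffer-only beads, because published experience is mixed and a bright control hides positives.
2. Prepare your negative by treating test protein with β1-4-galactosidase, which removes the intended ligand. Verify removal, equal capture and near-background signal.
3. Set the threshold at the digested replicates' mean plus three standard deviations, so that it reflects measured binding.
4. Require positives to exceed it and fall relative to a mock digest, because brightness alone does not establish galactose.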